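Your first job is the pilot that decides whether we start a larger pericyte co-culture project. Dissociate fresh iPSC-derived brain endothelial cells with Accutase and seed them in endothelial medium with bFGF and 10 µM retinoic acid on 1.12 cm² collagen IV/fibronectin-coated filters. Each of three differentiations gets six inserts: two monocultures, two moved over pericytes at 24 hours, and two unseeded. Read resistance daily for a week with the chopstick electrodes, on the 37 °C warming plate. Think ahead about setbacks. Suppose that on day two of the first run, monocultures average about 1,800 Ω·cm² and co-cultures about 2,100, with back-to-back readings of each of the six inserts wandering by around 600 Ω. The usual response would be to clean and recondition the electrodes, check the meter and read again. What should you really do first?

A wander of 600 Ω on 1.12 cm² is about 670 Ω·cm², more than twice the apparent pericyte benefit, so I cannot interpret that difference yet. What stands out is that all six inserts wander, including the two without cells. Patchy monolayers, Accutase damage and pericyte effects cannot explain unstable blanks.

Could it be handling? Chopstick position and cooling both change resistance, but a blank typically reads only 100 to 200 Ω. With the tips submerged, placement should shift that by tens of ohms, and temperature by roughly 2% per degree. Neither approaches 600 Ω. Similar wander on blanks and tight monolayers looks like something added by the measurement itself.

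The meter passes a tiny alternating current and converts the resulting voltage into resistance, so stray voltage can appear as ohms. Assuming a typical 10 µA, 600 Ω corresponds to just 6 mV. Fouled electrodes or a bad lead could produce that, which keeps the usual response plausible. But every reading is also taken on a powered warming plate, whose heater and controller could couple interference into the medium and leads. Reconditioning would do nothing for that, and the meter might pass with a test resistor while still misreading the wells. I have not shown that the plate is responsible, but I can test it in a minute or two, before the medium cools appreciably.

My voltage estimate cannot choose among these suspects, because a few stray millivolts would look the same whether they arose at an electrode surface, a loose contact or the heater. What I can settle is whether the cultures need changing first. Inserts without cells wander as much as the rest, so no change to the cultures would cure this, and the same fault makes both averages unreliable. I have no grounds yet to call the monocultures weak or the pericytes helpful.

I will therefore keep the run going and follow the usual response, cleaning and reconditioning the electrodes and checking the meter and its connections with the test resistor. Then I will take repeated readings of one unseeded insert, briefly unplugging the warming plate during them since that costs almost nothing. If the noise follows the power, I will read on an unpowered surface, and if it persists regardless, I will fit another electrode pair.

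The apparent difference between groups is about 270 Ω, so I need repeat readings that agree far more closely than that, within a few tens of ohms. When the blank does, I will reread all six inserts. I am very sure the wander is a measurement fault, although the responsible part remains unidentified.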